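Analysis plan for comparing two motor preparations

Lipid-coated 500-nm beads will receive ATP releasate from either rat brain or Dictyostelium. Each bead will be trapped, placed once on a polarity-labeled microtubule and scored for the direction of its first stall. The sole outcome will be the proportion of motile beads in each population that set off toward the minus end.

Scoring one placement per bead is the usual approach, and it falls short when used to assign an individual bead's motors. These beads usually pull one way during a placement, yet many reverse after being lifted, released and returned.

Our outcome is a population's direction frequency, which single placements measure directly. An unseen opposing motor, whether out of reach or excluded by its rival, does not make the recorded direction wrong. We will therefore score each bead once and compare the two minus-directed proportions, reporting their difference with a confidence interval.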